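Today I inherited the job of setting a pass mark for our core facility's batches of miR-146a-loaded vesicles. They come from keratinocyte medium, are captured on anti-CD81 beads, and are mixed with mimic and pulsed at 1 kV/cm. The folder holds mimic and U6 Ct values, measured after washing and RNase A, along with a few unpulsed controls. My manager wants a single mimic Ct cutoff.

I first need to know whether a batch that was never pulsed would pass. It might, because antibody beads adsorb duplex RNA, and some outlasts both washing and digestion. A cutoff from this folder could simply certify sticky beads.

So I need new runs with the beads blocked first. I will give them 25 µg/mL poly(A) for 5 minutes at room temperature, leave it in, and then add mimic to 10 ng/µL. If our assay uses poly(A) tailing, I must check compatibility. Unpulsed tubes with and without carrier will show whether background falls.

Once it does, I will compare 0, 1 and 3 kV/cm. I expect more loading at 3, though that expectation rests on a single cell line, bead type and cargo.

I will base the pass mark on enrichment, E_mimic^ΔCt_mimic / E_U6^ΔCt_U6, where E is amplification per cycle and ΔCt is unpulsed minus pulsed. Each pair must be blocked and stored alike, since freezing can cost about half the U6. Before calling anything encapsulated, I also want to see detergent plus nuclease remove it.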